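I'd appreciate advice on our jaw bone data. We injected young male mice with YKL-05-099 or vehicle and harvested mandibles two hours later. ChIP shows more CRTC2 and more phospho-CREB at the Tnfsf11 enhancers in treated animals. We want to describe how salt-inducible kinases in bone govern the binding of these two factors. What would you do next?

Start with blood. This compound can elevate parathyroid hormone (PTH), which itself drives CREB phosphorylation, so vehicle alone cannot isolate the bone kinases' contribution. Not every laboratory sees an elevation, so measure PTH and the gene's other hormonal regulators yourself at 0.5, 1, 2, 3, 6, and 24 hours.

Then repeat the ChIP with SK-124, a different chemical class, and a separately timed PTH control. Provided SK-124 recruits CRTC2 without elevating PTH, binding shared by both inhibitors is probably on-target. Binding that accompanies only elevated PTH is probably secondary.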